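Dear student,

Seeing bacteria stay dark with a fluorescent wall-binding protein, you might decide that it cannot recognise them. Yet EDTA, added to improve access, can abolish labelling that untreated cells show. It possibly removes the surface layers bearing the binding sites, or metal ions needed for binding.

Similarly, filtering concentrated baculovirus, a laboratory delivery vehicle, can spoil its delivery of protein while sparing its delivery of genes, probably because the loose envelope tears and spills its cargo. In both cases, a helpful step seems to take something delicate away while the sturdy remainder reassures us. Now for your plan.

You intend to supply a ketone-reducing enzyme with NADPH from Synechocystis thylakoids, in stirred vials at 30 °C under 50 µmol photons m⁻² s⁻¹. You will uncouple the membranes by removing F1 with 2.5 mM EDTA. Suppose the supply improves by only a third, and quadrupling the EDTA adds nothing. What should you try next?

Your treatment also reaches everything on a surface, and weak attachments will yield whether you meant them to or not. The green membrane is your sturdy remainder, and the phycobilisome antennae are your spilled cargo. EDTA removes them along with F1, so in modest light poorer light capture cancels much of the uncoupling gain. Accept that plateau and you give up NADPH you could have had.

Those other workers can omit the offending step, but you need yours, so replace what it takes. Strip with 10 mM EDTA and wash twice into 10 mM MgCl₂. Per millilitre, mix membranes containing 5 µg chlorophyll with purified phycobilisomes containing about 18 µg phycocyanin and 9 µg allophycocyanin. Leave them for 20 minutes in darkness at room temperature, then pellet. Reconstitute unstripped controls too, and expect the stripped membranes to run about twice as fast.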